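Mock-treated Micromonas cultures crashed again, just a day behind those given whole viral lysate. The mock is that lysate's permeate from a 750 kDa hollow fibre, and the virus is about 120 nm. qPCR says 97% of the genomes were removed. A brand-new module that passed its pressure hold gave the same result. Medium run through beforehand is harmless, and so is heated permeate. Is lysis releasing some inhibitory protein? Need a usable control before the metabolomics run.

Your mock most likely still contains infectious virus. A 750 kDa fibre can pass a few percent of a virus that looks too large to fit, probably because pore sizes vary around the nominal cutoff. Removing 97% leaves 3 million per ml from a lysate of 100 million, and one extra infection cycle would explain the day's delay. Heat inactivates viruses as well as proteins, and a pressure hold only excludes gross defects.

1. Confirm it by adding tenfold permeate dilutions, down to one in 100 million, to healthy cultures. Virus kills progressively later while genome counts rise, whereas an inhibitor dilutes out.
2. Make the mock by passing the permeate through a fresh 30 to 100 kDa membrane, twice if needed, using clean collection equipment. Pelleting the virus by ultracentrifugation first reduces the load. Retention varies with the virus and membrane, so judge the cutoff by whether its permeate still infects.
3. Validate that batch at the full experimental dose in several cultures for 10 to 14 days, requiring normal growth and no rise in viral genomes. Freeze aliquots meanwhile. Pursue an inhibitor only if cultures die without viral replication.

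Tighter filtration also removes some proteins, so for the closest match, give both arms the validated permeate and add washed virus to one.

If time is short, use your heated permeate in both arms, adding live washed virus to one and heat-killed washed virus to the other. Heating changes metabolites, so this keeps the backgrounds comparable. Include a medium-only culture and time-zero samples.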